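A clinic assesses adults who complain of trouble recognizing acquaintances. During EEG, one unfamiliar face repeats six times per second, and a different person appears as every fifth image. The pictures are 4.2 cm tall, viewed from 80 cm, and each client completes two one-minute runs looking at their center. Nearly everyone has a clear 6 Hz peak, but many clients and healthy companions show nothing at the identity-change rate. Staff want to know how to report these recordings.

Enlarge the faces to at least 6.7° and record again before reporting any deficit. The required height is 2 × distance × tan(angle/2), or about 9.4 cm here.

The present faces span only 3°. At that size the identity response weakens sharply, possibly because fine detail is hard to extract in one glance. Expect about half of healthy young adults to miss significance with central fixation. The 6 Hz peak survives with small faces, so it confirms only visual synchronization.

1. Place fixation just below the nasion, the top of the nose bridge. This is a reasonable compromise, although evidence for its advantage is thin.
2. Choose identity-change harmonics from the group spectrum, excluding multiples of 6 Hz. Sum each client's spectral segments around them and pool occipitotemporal electrodes.
3. Calculate z = (target amplitude − noise mean)/noise SD from about 20 neighboring bins, omitting the adjacent and two most extreme bins. Require z > 1.64.
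4. Retest negative cases at each eye, the nose and the mouth, because roughly one typical adult in seven will still miss.

These expectations apply to young adults, so check them in controls matched to your clients.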